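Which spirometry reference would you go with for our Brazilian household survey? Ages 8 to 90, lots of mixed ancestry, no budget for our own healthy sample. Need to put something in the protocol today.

Use GLI Global (2022). It covers ages 3 to 95 in one continuous set of equations and needs no ancestry category, which suits a mixed population.

For the protocol, you could write: "Spirometry will follow ATS/ERS 2019 standards. FEV1, FVC and FEV1/FVC will be expressed as z scores using GLI Global (2022), with the lower limit of normal at -1.645."

If comparison with local clinical reports matters, add an adult sensitivity analysis using Pereira 2007, noting that it was derived in white Brazilians. You can also check fit at no cost in your own symptom-free never-smokers, expecting a mean z near 0 and an SD near 1. Repeat any age comparisons with GLI-2012 Other, also ancestry-free, because GLI Global's flatter age curve can make the youngest and oldest look relatively worse.

Measure height and record age to one decimal place, since rounding distorts children's predictions.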